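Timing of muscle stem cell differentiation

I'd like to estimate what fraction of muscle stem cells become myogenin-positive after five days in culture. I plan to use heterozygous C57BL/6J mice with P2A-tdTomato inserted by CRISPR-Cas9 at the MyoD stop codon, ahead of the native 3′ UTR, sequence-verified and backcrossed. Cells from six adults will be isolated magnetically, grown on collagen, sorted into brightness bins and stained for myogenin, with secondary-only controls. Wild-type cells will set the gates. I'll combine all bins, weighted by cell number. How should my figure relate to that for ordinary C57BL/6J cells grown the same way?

Your figure should be close to that for ordinary C57BL/6J cells. Weighting each bin's myogenin-positive fraction by its share of the cells reconstructs the whole population, provided the dimmest cells are included, so the estimate doesn't depend on how faithfully brightness follows MYOD.

What could undo this is the insertion itself. MYOD helps switch on myogenin, so a reporter that substantially changed its amount or activity could shift differentiation. P2A leaves about 20 extra amino acids on MYOD's C-terminus, occasional failure of ribosome skipping produces some fusion protein, and the longer transcript could differ somewhat in stability.

To move your day-five fraction appreciably, though, those changes would have to cause a large loss or gain of total MYOD activity, or interfere with the normal protein. That is unlikely with this design. The coding sequence, promoter and native 3′ UTR are retained, and the added peptide lies well away from the DNA-binding and dimerization region. Every cell also has an untouched allele, and even mice with only one working MyoD copy develop essentially normal muscle. Sequencing confirms the intended edit, while backcrossing removes most unlinked off-target changes.

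Any reporter effect should therefore be small beside the usual variation between cultures. Calculate one weighted fraction per mouse and report the mean and confidence interval across the six. It is a reasonable estimate for wild-type cells under the same conditions.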